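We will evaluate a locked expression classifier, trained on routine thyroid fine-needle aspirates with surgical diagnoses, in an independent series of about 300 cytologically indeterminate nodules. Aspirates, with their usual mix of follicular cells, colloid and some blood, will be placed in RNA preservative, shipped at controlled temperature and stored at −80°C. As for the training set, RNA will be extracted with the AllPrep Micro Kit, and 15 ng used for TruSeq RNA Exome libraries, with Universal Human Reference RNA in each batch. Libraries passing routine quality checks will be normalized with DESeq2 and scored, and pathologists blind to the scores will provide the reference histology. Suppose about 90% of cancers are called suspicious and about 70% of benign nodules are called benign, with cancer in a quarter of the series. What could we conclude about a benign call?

Of about 300 nodules, 75 would be cancers and 225 benign. At 90% sensitivity, roughly 7 or 8 cancers would be called benign, and at 70% specificity, roughly 158 benign nodules would be called correctly. That gives about 165 benign calls, of which about 95% would agree with histology.

Blood in the aspirates contributes RNA and could dilute the follicular signal in an individual sample. For that to make these figures misleading, the study samples would need to differ in blood content from those on which the test will be used. These are routine aspirates, however, and the classifier was trained on the same kind of material with the same extraction and library method. Moreover, a locked classifier is being compared with blinded histology, so any errors caused by blood are already counted in the 90% and 70%. No further discount is needed.

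The predictive value will be reported with its 95% confidence interval, roughly 91% to 98%, and applies to samples passing quality checks in populations where about a quarter of indeterminate nodules are malignant.

In that setting, a benign call lowers the probability of cancer from 25% to about 4 to 5%. It would be returned for a little over half of the nodules, and would support using the classifier as a rule-out test, with ultrasound follow-up as a reasonable alternative to diagnostic surgery.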